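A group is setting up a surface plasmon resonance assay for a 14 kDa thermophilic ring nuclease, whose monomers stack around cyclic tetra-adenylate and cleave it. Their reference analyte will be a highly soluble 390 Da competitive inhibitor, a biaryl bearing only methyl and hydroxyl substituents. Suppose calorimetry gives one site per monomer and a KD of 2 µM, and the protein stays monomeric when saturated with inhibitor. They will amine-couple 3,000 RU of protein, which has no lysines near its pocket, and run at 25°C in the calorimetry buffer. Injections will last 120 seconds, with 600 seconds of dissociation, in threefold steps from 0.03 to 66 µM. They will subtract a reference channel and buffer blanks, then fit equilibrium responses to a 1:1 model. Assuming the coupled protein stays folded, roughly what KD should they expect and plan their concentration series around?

An affinity measured in solution carries over to a chip only if the tethered protein can undergo the same binding event. That deserves attention for an enzyme whose monomers stack around their substrate, because amine coupling restricts their freedom to assemble. A ligand that drew part of its binding energy from a second monomer could appear far weaker on the surface. The analyte here, however, is the inhibitor, which occupies one site per monomer and leaves the protein monomeric at saturation. Its 2 µM affinity therefore owes nothing to stacking.

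Coupling could also obstruct the pocket, but there are no lysines nearby, and the protein is assumed to remain folded. Some inaccessible molecules would lower the maximum response without shifting the concentration at which the rest are half occupied. The negatively charged matrix can attract or exclude charged analytes, but a biaryl with only methyl and hydroxyl groups should be essentially uncharged near neutral pH. High solubility makes aggregation unlikely, and keeping the calorimetry buffer removes differences in salt and pH.

Will so small a molecule give a usable equilibrium signal? Multiplying 3,000 RU by the mass ratio of 390 to 14,000 gives a maximum of about 84 RU, so even a half-active surface would be ample. With a modest association rate constant of 100,000 per molar per second, the dissociation rate constant would be 0.2 per second, and binding would settle well within 120 seconds. Those rates are illustrative, but tenfold slower kinetics would still approach equilibrium and clear during the 600 seconds allowed. Reference and blank subtraction address bulk refractive changes and drift.

At a KD of 2 µM, the eight concentrations run from about 1.5% to 97% occupancy, defining both the rise and the plateau. Nothing described predicts a substantial shift, although a difference of around twofold between methods would be unremarkable. The group can expect a KD of roughly 2 µM with reasonable confidence and should run the series as planned.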